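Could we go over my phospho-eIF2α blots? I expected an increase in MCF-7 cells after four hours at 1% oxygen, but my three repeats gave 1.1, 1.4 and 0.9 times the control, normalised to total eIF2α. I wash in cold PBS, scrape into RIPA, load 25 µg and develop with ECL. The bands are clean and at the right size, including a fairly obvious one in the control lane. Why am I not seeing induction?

Most likely, four hours at 1% oxygen is too mild. That stabilises HIF-1α, but rapid eIF2α phosphorylation generally needs more severe hypoxia, and your values are consistent with little or no change. A visible basal band is common in MCF-7 cells.

Next time, include 1 µM thapsigargin for an hour or 0.5 mM arsenite for 30 minutes, and blot for HIF-1α alongside.

- If the positive control and HIF-1α both rise, strengthen the hypoxia. Try 0.1 to 0.2% oxygen, or 8, 16 and 24 hours at 1%, with matched controls in air.
- If the positive control barely rises, your baseline may be high or the ECL saturated. Use cells at 60 to 70% confluence, fed the day before, and load 5, 10 and 20 µg to find the linear range.
- If HIF-1α doesn't rise, check the oxygen level, equilibrate the medium beforehand and harvest faster, since reoxygenation can reverse both signals.

You don't mention phosphatase inhibitors, so add them fresh to the RIPA if you aren't already, or lyse straight into hot SDS sample buffer. Block in 5% BSA and run total eIF2α on a parallel gel, as incomplete stripping can flatten the ratio.

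If the controls work and 1% still does nothing, I'd accept that as a real result for your cells.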